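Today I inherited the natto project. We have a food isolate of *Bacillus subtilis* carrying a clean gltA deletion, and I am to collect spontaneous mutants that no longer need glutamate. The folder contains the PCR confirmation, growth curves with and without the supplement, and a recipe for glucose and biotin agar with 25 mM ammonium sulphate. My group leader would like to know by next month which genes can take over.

Simply leaving glutamate out of that recipe could waste the month. It supplies enough ammonium for the native enzymes, but the likely replacement, reversed aspartase, works poorly at that level. Useful mutants could sit there unseen.

Concentration therefore goes into my very first experiment. I'll cross 25 or 134 mM ammonium sulphate with 0 or 74 mM urea, betting on the highest combination. Since this isolate may behave differently from laboratory strains, I'll check that its wild type tolerates all four. Then it's about 10⁷ washed cells per plate, at 37°C, for eight days minimum. If nothing appears, I'll push ammonium towards the tolerance limit before adding cells.

I want both fast and slow colonies, maintained with glucose in case they lack fumarase. Sequencing must include coverage, or I'll miss amplifications. To establish the genes, I'll remake the changes individually and together, compare growth rates with the wild type over 0–300 mM ammonium, and rerun the successful selection without the suspected bypass. Any failure gets written up with its concentrations attached.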